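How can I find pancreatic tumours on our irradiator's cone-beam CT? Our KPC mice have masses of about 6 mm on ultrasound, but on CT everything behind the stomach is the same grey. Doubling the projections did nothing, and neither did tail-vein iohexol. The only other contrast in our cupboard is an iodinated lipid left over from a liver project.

Best answer: People usually scan soon after injecting and conclude that these fibrotic, poorly perfused tumours take up nothing. That misses slow accumulation. Check whether your liver agent is Fenestra LC. If so, inject the supplier's dose intravenously and scan 24 hours later. Look for a patchy mass, in places as bright as liver, and separate it from liver and spleen by shape and position. Contour its dim parts too. Enhancement can last at least six days. The evidence is limited, so confirm the location against your ultrasound.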